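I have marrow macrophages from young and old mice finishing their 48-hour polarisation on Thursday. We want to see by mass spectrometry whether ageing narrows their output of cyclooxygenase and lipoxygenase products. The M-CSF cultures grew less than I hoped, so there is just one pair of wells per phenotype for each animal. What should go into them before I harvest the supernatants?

Put both wells in PBS with 1 mM calcium chloride. Give one 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium and the other 1% uninoculated broth, then harvest after 3 hours at 37 °C. Expect stronger COX and 5-, 12- and 15-LOX output than with the standard A23187 pulse (2.5 µM, 15 minutes), which can stimulate these cells so weakly that age differences stay below detection. Reports from different groups are inconsistent, so confirm that each class rises over broth, per unit protein, and that the cells survive before interpreting any age effect.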